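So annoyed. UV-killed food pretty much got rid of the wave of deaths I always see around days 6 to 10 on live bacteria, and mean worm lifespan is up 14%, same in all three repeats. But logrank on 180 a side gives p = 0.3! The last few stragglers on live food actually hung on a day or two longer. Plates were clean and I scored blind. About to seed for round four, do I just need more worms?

Probably not. I'd reanalyse the three rounds you have before seeding, because logrank is a poor match for this effect. UV-killed food lowers the risk of death early, but the worms that survive the wave on live food do as well or better late on. Logrank adds up those opposing differences, so they partly cancel even when the gain in mean lifespan is real. More worms would be an inefficient fix.

Use a generalised Wilcoxon test, as it weights early deaths more heavily (Gehan-Breslow-Wilcoxon in Prism, or survdiff with rho = 1 in R, stratified by repeat). For the size of the effect, which p = 0.3 can't tell you, compare restricted mean survival time (survRM2 in R), up to a late day that both arms reach in every repeat. Get the days gained and confidence interval for each repeat, then combine them. Since you're choosing after seeing the curves, say so and report the logrank alongside. The same 14% three times, scored blind, is already encouraging evidence of reduced early mortality, though it doesn't show slower ageing.

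Round four is then useful as a confirmation at your usual size. Write down the analysis and cutoff beforehand, with Wilcoxon as the primary test, restricted mean survival as the effect size and the proportion dead by day 10 as a secondary outcome. Spread each arm over at least three plates and score daily from days 5 to 12. Streak some UV-treated lawn onto LB to confirm the kill, and seed generously, since dead lawns can't regrow and running short adds dietary restriction. I wouldn't read much into the stragglers, as the last few deaths are always noisy.

Your early wave may also have a known cause. On live E. coli, a subset of C. elegans die early with a swollen, infected pharynx, whereas later deaths tend to show a shrunken one, and killing the bacteria prevents the first kind. Put fresh corpses from both arms on an agar pad and look at the posterior bulb at about 400x. If swollen bulbs cluster in the early deaths on live food, you have a likely explanation for your curves.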